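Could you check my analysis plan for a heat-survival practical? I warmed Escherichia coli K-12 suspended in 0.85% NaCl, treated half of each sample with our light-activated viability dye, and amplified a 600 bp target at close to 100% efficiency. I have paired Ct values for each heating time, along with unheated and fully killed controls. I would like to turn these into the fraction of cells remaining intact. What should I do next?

These Ct differences arise because a dye such as propidium monoazide enters damaged cells and, once illuminated, prevents their DNA from amplifying. More damage means a longer delay.

That reading becomes unreliable with Halobacterium in concentrated brine, where salt weakens the dye and the S-layer apparently hinders entry. Those cells need EDTA spheroplasting in 2 M NaCl with 15% sucrose, which preserves live signal, plus a long amplicon. Your cells are in roughly 0.15 M salt and have no S-layer, so the ordinary analysis applies. Adding EDTA could disturb their outer membranes.

1. For each pair, subtract the undyed Ct from the dyed Ct to get ΔCt.
2. Confirm that unheated cells shift very little and killed cells shift strongly. A ten-cycle shift puts your background near 0.1%.
3. Calculate the intact fraction as 2^−(sample ΔCt − unheated ΔCt) and plot it against heating time.

Give ranges for small losses and upper limits for values near background. Label the axis as membrane integrity, since heat can kill cells without making them leaky.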